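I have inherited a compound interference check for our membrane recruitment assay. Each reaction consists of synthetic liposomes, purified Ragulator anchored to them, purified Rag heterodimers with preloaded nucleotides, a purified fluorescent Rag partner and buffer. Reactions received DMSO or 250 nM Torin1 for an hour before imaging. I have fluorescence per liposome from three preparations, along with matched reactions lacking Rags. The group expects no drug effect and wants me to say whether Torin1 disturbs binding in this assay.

Rag-dependent recruitment can depend on what else occupies the membrane. In cells, Torin1 traps inhibited mTORC1 on lysosomes, where it may shut other proteins out. That is the proposed reason why AP-5/SPG11/SPG15 drops below fed levels within an hour in HeLa cells, although starvation raises it. With cells, I could not argue that a drug acting downstream of the Rags must leave their partners alone.

Is there any mTORC1 to trap here? Every component is purified, and neither mTOR nor RAPTOR is among them. That route is closed, so the group's expectation is reasonable and an ordinary vehicle comparison will do.

I will select liposomes by the same criteria throughout and average their fluorescence for each reaction. Next I will subtract the matching signal without Rags, then divide the Torin1 value by the DMSO value within each preparation. I will report all three ratios and their spread. If they sit tightly around one, I will conclude that Torin1 causes no detectable interference at this concentration.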